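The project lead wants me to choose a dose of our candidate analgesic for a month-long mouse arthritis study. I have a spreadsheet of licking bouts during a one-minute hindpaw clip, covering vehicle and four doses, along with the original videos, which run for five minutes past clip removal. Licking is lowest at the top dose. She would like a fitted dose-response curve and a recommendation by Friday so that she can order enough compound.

Before fitting anything, I need to know why licking fell. Mice in greater pain can shake the paw instead of licking it, so this curve could select a dose that worsens pain. I will rescore the videos for shaking seconds and licking with the clip on, then licking over the five minutes afterward. If a dose increases shaking and leaves mice licking after vehicle animals have settled, I will treat it as sensitizing. I will recommend a dose only if responding falls, no other pain behavior takes over, and movement is normal.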